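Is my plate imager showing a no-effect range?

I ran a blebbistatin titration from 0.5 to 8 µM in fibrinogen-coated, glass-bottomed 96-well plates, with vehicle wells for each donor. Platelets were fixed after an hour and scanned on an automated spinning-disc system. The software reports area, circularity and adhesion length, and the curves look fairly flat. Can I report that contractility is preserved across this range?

Reporting preserved contractility would mistake normal shape for normal force. Around 1 µM blebbistatin can halve traction, while circularity holds until well above your highest dose. Imaging more wells will not fix that. Mild inhibition mainly loosens packing inside structures, at a scale your spinning disc cannot resolve.

Repeat vehicle and selected doses, including 3 µM, on coverslips for super-resolution:

1. With STED, take perpendicular profiles across phalloidin-stained bundles. Divide background-subtracted integrated intensity by full width at half maximum.

2. In the same cells, threshold myosin IIA consistently and record median cluster intensity.

3. With STORM on separate coverslips, cluster vinculin localisations inside adhesions using DBSCAN. Start with a 17 nm radius and 15 points, checked against your precision and background. Calculate cluster area and localisations per cluster area.

Weakened cells should show less actin per width, dimmer myosin, and bigger but sparser vinculin clusters. Process each donor's samples identically and compare within donors, keeping your shape measurements as controls. These signatures have limited support so far, so pilot them and verify force on microposts.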